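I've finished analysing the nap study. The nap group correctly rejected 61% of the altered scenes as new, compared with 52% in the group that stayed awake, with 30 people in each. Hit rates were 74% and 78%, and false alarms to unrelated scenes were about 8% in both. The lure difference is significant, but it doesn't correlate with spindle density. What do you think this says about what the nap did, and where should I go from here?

The nap may have sharpened memory for detail, but this doesn't show it yet. Nappers also said "old" less often to studied scenes, and forgetting or caution both raise lure rejection. Hits minus lure false alarms gives 35 points against 30, so the nine-point advantage shrinks to five. Equal foil rates argue somewhat against general caution, though they're near floor.

- Compute each person's target versus lure d′ and criterion, and compare the groups. Your means give d′ of roughly 0.92 against 0.82, which may well not be significant.
- Don't lean on the spindle null, since 30 people give a correlation interval of about ±0.36 around zero.
- Next, use forced choice between originals and altered scenes, or add a "similar" response to help separate noticing a change from failing to retrieve the original. Score that as "similar" to altered scenes minus "similar" to unrelated ones. Either way, test separate items before and after the interval. A crossover design adds power, and allowing 30 minutes after waking limits sleep inertia.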